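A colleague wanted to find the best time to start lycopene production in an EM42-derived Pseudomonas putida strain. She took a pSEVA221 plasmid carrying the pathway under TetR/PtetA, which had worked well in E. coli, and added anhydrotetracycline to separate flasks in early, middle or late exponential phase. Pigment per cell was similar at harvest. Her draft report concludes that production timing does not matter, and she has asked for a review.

Pigment at harvest reflects the whole period when the pathway was expressed, which may begin before inducer is added. A TetR/PtetA cassette that is tight in E. coli can run almost fully on in P. putida, despite low copy number. With this backbone and lineage, expect about 1-fold induction. Her flasks may therefore all have had the same production schedule.

Before drawing conclusions, she should replace the pathway with GFP, leaving the cassette and backbone unchanged. She should run cytometry in both species at zero, one and two hours, with no inducer and a full dose, alongside empty-vector cells. From the medians, fold induction is (induced − empty)/(uninduced − empty).

Bright, overlapping peaks and a ratio near one would mean that she never varied the timing. She would then need to retune or replace the regulator and repeat the flasks.

Evidence for this failure is narrow, and labs differ. Other Tet designs, some identically named, do switch in P. putida, so only testing her own construct can settle it.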